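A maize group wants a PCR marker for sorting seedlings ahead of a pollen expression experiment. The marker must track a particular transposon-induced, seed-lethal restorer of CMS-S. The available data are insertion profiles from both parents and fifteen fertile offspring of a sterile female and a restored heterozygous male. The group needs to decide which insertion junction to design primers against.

The marker is only as good as the insertion chosen, so consider how those offspring arose. Each came from a functioning pollen grain, which carried either the father's restorer or a new one at any of many loci. Because unrestored grains fail, the cross enriches for the new ones.

If each offspring independently has probability e of being such an exception, absences of the correct junction follow Binomial(15, e). Taking e = 0.05 for illustration, the chances of at most zero, one and two absences are 46%, 83% and 96%. Insisting on fifteen matches would thus reject the right marker about half the time. Two is the smallest allowance exceeding 95%, so design primers for every paternal-only junction present in at least thirteen offspring.

Run these assays on a larger family to refine e, which is not well established. Cross fertile noncarriers to known CMS-S heterozygotes. Normal kernels reveal a different restorer, so exclude those lines from the expression experiment and keep the marker. About half defective kernels indicate allelism and argue against that junction.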